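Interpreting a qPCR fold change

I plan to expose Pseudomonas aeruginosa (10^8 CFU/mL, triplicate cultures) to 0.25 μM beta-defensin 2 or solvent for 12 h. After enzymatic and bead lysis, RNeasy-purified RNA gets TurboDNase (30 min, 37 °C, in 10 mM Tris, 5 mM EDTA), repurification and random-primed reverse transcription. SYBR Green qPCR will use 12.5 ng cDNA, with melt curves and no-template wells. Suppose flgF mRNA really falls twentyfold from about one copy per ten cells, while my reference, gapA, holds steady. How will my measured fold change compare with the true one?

I'll follow the material through the steps. The defensin could stick to plastic, but the twentyfold fall is given, so that doesn't affect this comparison. Enzymes and beads release the chromosome along with the RNA, and beating shears it into fragments that readily co-purify. RNeasy removes much of this DNA but not all, so I depend on the DNase.

That makes me look at its buffer. Tris is harmless, but TurboDNase needs magnesium and calcium. Neither is listed, and 5 mM EDTA will chelate any traces. The EDTA that protects my RNA therefore leaves the enzyme essentially inactive, and repurification will remove only part of the surviving DNA.

Would my controls notice? Bacterial genes like flgF have no introns, so genomic DNA and cDNA give the same amplicon and melt curve. No-template wells stay clean because the contaminant comes with the sample. A steady gapA can't reveal it either.

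Is there enough DNA to matter? Each cell has at least one genomic copy of flgF, against 0.1 transcripts before treatment and 0.005 afterwards. If g is the surviving DNA in transcript equivalents per cell, I measure (0.1 + g)/(0.005 + g). As rough estimates, 1% carryover gives sevenfold, 10% gives twofold, and 50% gives 1.2-fold. Incomplete reverse transcription makes this worse. To get close to twentyfold I would need carryover below about 0.1%, which I can't expect from columns alone.

So I expect the measured fall to be much smaller than the true one, probably a few-fold at most and possibly undetectable. I would digest in the supplied Turbo buffer, adding EDTA only afterwards, and run no-reverse-transcriptase controls for both genes on every sample. For flgF in the treated samples especially, those should come up at least five cycles later than the cDNA.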